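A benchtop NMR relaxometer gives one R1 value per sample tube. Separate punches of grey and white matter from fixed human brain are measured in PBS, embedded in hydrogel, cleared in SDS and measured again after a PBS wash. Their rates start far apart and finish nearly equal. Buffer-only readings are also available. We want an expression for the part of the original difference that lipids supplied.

Suppose that a tissue's rate exceeds that of its medium in proportion to the concentration of relaxing material. Let E be the excess that the material surviving clearing would give at the original volume. At relative volume v,

R = R(medium) + E/v.

If both punches swell equally, their difference is

C = R(white) − R(grey) = [E(white) − E(grey)]/v.

Clearing can push v to about 3, and PBS does not restore it to 1. A true 30% residual would then read as 10%, exaggerating the role of lipids.

To remove v experimentally, equilibrate the punches in 47.5% 2,2′-thiodiethanol (TDE) until volumes and rates settle. Confirm near-original volumes and remeasure, including a medium-only tube. Contrast may partly return. Report 1 − C(after)/C(baseline) for both media.

Rearranging gives an unvalidated check: compute E = v[R − R(medium)] for each punch, then subtract grey from white. Agreement between corrected PBS and TDE contrasts supports dilution, while disagreement suggests solvent effects or a poor model.

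Evidence for recovery is slight, and TDE adds signal and alters relaxation. Iron loss and residual lipid also need checking, so neither fraction represents lipid alone.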